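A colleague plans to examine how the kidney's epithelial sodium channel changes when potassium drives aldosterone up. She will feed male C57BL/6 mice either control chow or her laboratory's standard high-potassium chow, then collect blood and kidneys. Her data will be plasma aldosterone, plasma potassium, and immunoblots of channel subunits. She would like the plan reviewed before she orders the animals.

The choice of males would be a real problem in one neighboring experiment. When mouse adrenals are cut into fragments and perifused, moving from 3 to 5 mM K+ roughly doubles Cyp11b2 mRNA in female tissue and produces no detectable rise in male tissue. Anyone testing an inhibitor that way should use females.

Here, however, the potassium is eaten by an intact animal. Living males do raise aldosterone on a high-potassium diet, apparently much as females do, and none of her measurements depends on an isolated adrenal responding. The ordinary design is appropriate, and she can carry it out as follows.

1. Set group sizes from the variability of her blots and the smallest change she cares about, with several cages on each diet.
2. Assign cages of age-matched males to the diets at random, keeping sodium content the same, since sodium intake also affects aldosterone.
3. Feed for the laboratory's usual period, recording food intake and body weight to make sure both groups are eating.
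4. Sample both groups at the same time of day with the same gentle handling, because aldosterone varies with daily rhythm and stress.
5. Measure plasma aldosterone to document the expected rise, and measure potassium in samples free of hemolysis.
6. Process the kidneys identically, put both groups on every gel, and normalize the bands to total protein with the diet labels concealed.
7. Report the differences between diets with confidence intervals, accounting for shared cages, and describe them as effects of potassium feeding in male mice.

She has no need to switch sex or add an adrenal perifusion pilot to get the hormone rise she wants. The plan is approved, and she should order the males.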